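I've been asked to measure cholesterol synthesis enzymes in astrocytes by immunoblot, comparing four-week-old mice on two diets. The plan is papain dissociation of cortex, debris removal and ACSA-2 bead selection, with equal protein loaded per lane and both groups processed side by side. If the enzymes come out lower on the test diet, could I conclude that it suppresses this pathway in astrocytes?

Most people would ask about batch effects, but processing the groups together deals with that.

What bothers me is that a single antigen decides what goes into the lysate. Markers earn their reputations in limited surveys, and wherever an unexamined population shares one, its behaviour gets credited to the intended target. Chromatin researchers meet this when they track the silencing complex HUSH through its subunit MPP8. That protein also binds the genome without HUSH, so its signal can rise where the complex is being lost.

My uninvited population would be oligodendroglia. In juvenile cortex this preparation can be only about 60% astrocytes, with a third O4-positive cells, probably because some carry ATP1B2, the ACSA-2 antigen. Myelinating cells make plenty of cholesterol. A diet that reduced their number or activity could weaken my bands with no change in astrocytes, so I couldn't draw that conclusion.

I'll remove them before selecting. After debris removal and Fc block, I'll give anti-O4 beads 15 minutes in the cold, wash, and run an MS column, keeping the flow-through and three 500 µL washes. Only then will I add ACSA-2 beads. The evidence is thin, but I can plan on about 85% astrocytes and 6% O4-positive cells. I'll stain an aliquot from each diet group for both markers, to see that the remaining contamination is low and similar.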